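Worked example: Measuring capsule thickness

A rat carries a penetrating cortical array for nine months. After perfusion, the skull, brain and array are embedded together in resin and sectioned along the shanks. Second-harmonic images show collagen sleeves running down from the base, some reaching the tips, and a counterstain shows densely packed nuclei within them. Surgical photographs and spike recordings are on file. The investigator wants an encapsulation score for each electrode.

Such images arise because fibrillar collagen generates second-harmonic light, whether it belongs to scar or normal pia. When an array is pulled out, pia can come with it and cover the tips, which calls for matching its vessels to a pre-insertion photograph and checking recordings for penetration. This array was sectioned in place, so extraction cannot have moved any tissue. Score the cellular sleeves as encapsulation in the usual way: measure their thickness at fixed depths along each shank, and record whether they cover the tip.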